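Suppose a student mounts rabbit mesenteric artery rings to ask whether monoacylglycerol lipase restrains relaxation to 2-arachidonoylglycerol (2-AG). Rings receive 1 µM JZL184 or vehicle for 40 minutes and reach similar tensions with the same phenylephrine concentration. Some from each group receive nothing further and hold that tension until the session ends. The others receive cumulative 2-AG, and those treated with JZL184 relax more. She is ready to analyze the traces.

**1. When can a lipase inhibitor create a false impression of potentiation?**

This happens when it relaxes the vessel by itself and the lost tone is credited to 2-AG. In phenylephrine-contracted rat mesenteric arteries, that risk is the reason for starting JZL184 at 300 nM. The threshold is poorly documented, and other preparations may tolerate more.

**2. Does she need to repeat her work at a lower concentration?**

She does not. Her rings given JZL184 without 2-AG contracted normally and held their tension as well as the vehicle rings throughout the session. The inhibitor therefore causes no appreciable relaxation under her conditions, and she can use the 1 µM curves as they stand.

**3. How should she analyze and interpret them?**

She should calculate percentage relaxation as 100 × (contracted tension − current tension)/(contracted tension − baseline tension). She then compares pEC50 values if the curves plateau, or areas under the curves otherwise. A consistent enhancement across animals indicates potentiation and supports the idea that hydrolysis limits the response.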